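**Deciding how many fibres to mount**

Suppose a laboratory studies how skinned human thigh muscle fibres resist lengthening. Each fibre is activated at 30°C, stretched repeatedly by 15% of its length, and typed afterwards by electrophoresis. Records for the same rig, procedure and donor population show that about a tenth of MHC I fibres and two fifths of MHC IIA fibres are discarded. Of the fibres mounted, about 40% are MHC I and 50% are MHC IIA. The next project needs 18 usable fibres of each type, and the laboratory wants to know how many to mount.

Begin by asking where the expected losses come from. Estimates go wrong when the reputation of fast fibres for heat damage is applied to a gentle procedure. If the ends are fixed with glutaraldehyde, the first activation is at 15°C and length changes are tiny, only about one fibre in twenty of either type need be lost during three minutes of activation at 37°C. Heavy oversampling is then wasteful.

Here the fibres undergo large stretches, and the loss estimates come from that very procedure. Nothing has been borrowed from different conditions, so the ordinary calculation applies with the laboratory's own figures.

1. Convert each exclusion fraction to a survival fraction. This gives 0.90 for MHC I and 0.60 for MHC IIA.
2. Divide the target by survival. The project must test 18/0.90 = 20 slow fibres and 18/0.60 = 30 fast fibres.
3. Divide by abundance, because type is unknown at mounting. The totals are 20/0.40 = 50 and 30/0.50 = 60.
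4. Take the larger total, since both types come from the same pool. The laboratory should plan on 60 fibres. This meets the target on average, so some reserve bundles should be kept, along with enough tissue to cover breakage during dissection.
5. Keep the rejection criteria that were used in the records. A stricter limit on force loss would lower survival and invalidate the estimate.
6. Type fibres in batches, including the rejected ones, and update both abundance and survival. Continue until both targets are met.

The generous allowance for fast fibres is justified in this case. The final report should give exclusions separately for each type, because the fast fibres that survive repeated stretching may be sturdier than those that fail.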